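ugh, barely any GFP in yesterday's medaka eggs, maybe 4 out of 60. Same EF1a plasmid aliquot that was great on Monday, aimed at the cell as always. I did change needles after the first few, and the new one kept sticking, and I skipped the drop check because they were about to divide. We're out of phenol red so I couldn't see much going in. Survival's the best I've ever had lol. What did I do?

Most likely your second needle was blocked or barely flowing, so most eggs got poked but received almost nothing. That fits the sticking and the record survival, and without dye or a drop check you had no way to notice. The four green ones may well be those you did with the first needle. A plasmid that worked on Monday is an unlikely culprit.

There are three possibilities, in this order:

- The tip was clogged or never properly opened. Spin the mix for 5 to 10 minutes at full speed, load from the top, and keep enough balance pressure that nothing gets sucked back in.
- The tip was blunt, so it dragged in the chorion and pushed the cell aside without entering. Just slipping into the yolk should still give GFP there with an EF1a plasmid. Open a fresh needle at a sharp angle, and swap it as soon as it sticks.
- The eggs got too old during the needle change. The chorion hardens with time, and later injection gives patchier expression, although that alone would rarely leave so many dark.

If you still have that needle, fire it into mineral oil at yesterday's settings. No drop supports a blockage, though it may have dried overnight. Look at the eggs again today too, since faint or delayed GFP would suggest a low dose.

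Next time, use the same aliquot and prepare two or three needles before collecting eggs. Calibrate each to your usual volume (a 125 µm drop is about 1 nL), then recheck every 10 to 15 eggs and after any sticking. Without phenol red, watch for a slight swelling or disturbance in the cytoplasm with each pulse, or borrow some rhodamine dextran and use about 0.1% to confirm delivery right afterwards. Holding waiting eggs briefly in chilled medium slows division, and if they beat you anyway, injecting both cells at the two-cell stage is better than skipping the check.

If confirmed delivery still gives no GFP, run the plasmid on a gel and try a fresh aliquot.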